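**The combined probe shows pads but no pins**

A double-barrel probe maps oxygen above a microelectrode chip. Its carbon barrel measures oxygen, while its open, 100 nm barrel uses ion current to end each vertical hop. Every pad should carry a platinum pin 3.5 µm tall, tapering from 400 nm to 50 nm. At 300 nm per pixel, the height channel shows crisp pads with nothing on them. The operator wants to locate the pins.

**Likely cause.** This probe relies on the same feedback as a single ion conductance pipette. Walls running almost parallel to it scarcely impede current, so it may reach the setpoint only at the pad. Pins then drop out instead of looking wider.

**Check.** For height H, evaluate arctan[(base width − tip width)/(2H)]. These walls are about 3° from vertical, and the tips are smaller than the aperture and far below the pixel size. Blank pads therefore do not prove that pins are missing. Extra pixels only improve tip sampling.

**Fix.** Slant the probe and its hopping axis to around θ = 35° above the chip. Retract farther than H/sin θ, about 6.1 µm, and rotate the chip to reach shadows extending H/tan θ, about 5 µm. Correct the slope and convert the step-like traces to chip coordinates.

**Confirm.** Evidence is scant even for single barrels, and a bulkier probe could strike the pins. Try your settings on known pins, with electron microscopy before and after, and remeasure noise at the new angle.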